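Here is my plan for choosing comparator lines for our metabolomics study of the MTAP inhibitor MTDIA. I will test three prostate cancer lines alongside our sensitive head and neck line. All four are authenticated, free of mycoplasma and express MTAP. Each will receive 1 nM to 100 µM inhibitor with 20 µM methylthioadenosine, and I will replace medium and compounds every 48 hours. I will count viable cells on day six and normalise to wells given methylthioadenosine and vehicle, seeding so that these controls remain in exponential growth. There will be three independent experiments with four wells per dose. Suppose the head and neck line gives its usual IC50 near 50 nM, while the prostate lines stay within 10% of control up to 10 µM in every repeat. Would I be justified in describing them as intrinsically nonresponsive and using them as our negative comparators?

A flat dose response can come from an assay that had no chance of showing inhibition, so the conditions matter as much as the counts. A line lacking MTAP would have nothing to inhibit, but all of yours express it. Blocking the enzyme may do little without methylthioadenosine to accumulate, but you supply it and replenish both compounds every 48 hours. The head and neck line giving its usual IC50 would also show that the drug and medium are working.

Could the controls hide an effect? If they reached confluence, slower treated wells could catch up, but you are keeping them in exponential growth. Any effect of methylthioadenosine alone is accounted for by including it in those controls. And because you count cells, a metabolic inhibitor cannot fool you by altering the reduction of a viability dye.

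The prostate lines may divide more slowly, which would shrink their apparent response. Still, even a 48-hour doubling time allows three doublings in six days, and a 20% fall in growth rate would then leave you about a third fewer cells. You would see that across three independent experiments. My sum assumes, however, that growth slows from the first day. If it began to slow only on day six, the counts would be normal however sensitive the cells eventually proved. Is there any reason to trust that endpoint in prostate cells? It suits the head and neck line, but different cells need not feel the loss of a metabolic enzyme equally quickly.

Logic only leaves that possibility open. It took experiments with this inhibitor to show that prostate lines can ignore low doses for six days and then respond at nanomolar concentrations by about day 12. They may compensate at first by making more MTAP, although that is unproven and few lines have been examined. If yours behave this way, your metabolomics would compare fast and slow responders while labelling the slow ones resistant.

The description is therefore not yet justified. Extend treatment to at least 12 days, keeping 20 µM methylthioadenosine and the 48-hour changes, and replate every four days to prevent crowding. Compare the curves on days 4, 8 and 12, going longer if they are still shifting. Choose your comparators from whichever lines remain unaffected at the end.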